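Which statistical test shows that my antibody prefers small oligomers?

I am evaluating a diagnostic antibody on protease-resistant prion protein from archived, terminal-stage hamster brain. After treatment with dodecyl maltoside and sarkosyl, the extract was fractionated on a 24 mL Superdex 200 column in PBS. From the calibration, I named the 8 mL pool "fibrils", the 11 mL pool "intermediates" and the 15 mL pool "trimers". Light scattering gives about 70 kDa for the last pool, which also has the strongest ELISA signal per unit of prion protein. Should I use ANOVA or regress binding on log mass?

Measure the pools by sedimentation before running either test, because they may not be a size series. In detergent-free buffer, large prion particles appear to adhere to the resin and come off when the sample's micelles pass, close to BSA. Protease-resistant material from terminal brain is mostly hundreds of kilodaltons to megadaltons, depending on the lab, although small oligomers can predominate in early infection or after in vitro amplification. Findings on this column behavior are mixed, so check your own extract.

1. Rename the pools by elution volume, and assay the whole run, starting before the void and ending well after the micelles.
2. Run the detergents alone at the concentrations you loaded. If the 70 kDa signal returns, it cannot be credited to protein. Micelle concentration is roughly (total detergent − critical micelle concentration) / aggregation number, and can exceed particle concentration ten thousandfold.
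3. Add the detergents to the PBS and repeat the separation. A shift to around 9–13 mL suggests adsorption and need not mean reassembly.
4. Give most weight to sucrose velocity gradients of the load and pools, run beside monomer and size markers. Put detergent in one gradient, and match sample density to the gradient top to avoid concentrating and reaggregating particles there. Trimers should remain in the uppermost fractions.
5. Compare each pool's signal before and after 300 kDa ultrafiltration. A steep drop is corroboration only, as filters adsorb protein too.
6. If you need approximate masses, centrifuge pools and standards without a gradient, varying force at a fixed duration. Find where each top-to-bottom supernatant concentration ratio reaches 0.5, fit log mass against log force for the standards, and extrapolate. Expect lipid and elongated shape to bias this downward.

If your "trimers" outrun a 665 kDa marker, describe them as "mostly multimers above 665 kDa, coeluting with micelles", and state the source, stage and standards. A minor oligomer population remains possible. ANOVA can then compare binding among pools, but it cannot establish oligomer specificity.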